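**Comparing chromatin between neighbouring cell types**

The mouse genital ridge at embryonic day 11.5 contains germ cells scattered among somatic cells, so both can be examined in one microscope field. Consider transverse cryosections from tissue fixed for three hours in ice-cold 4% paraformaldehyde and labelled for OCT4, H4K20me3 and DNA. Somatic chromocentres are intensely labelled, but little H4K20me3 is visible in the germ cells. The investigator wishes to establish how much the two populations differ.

An internal control works only if it responds to preparation as the test cells do. Here it does not, because routine fixation can make reduced germ cell H4K20me3 or H3K9me3 look absent while somatic staining stays normal.

Further fixation preserves the signal, whereas antigen retrieval cannot be relied upon. After washing thawed sections in PBS, post-fix them for 30 minutes at 37 °C, for which 4% paraformaldehyde is a reasonable choice. Rinse, block and stain without heat retrieval. A parallel slide given an inadequate ten minutes at room temperature reveals whether the result depends on fixation.

Because the evidence from sections is only qualitative, confirm differences in nuclear spreads. Dissociate fresh gonadal regions and dry the cells slowly in 1% paraformaldehyde with 0.15% Triton X-100, pH 9.2. Using constant imaging settings, compare mean intensities in whole nuclei and in above-background, DAPI-dense regions. A mark counts as lost only when both preparations agree. At this stage, H4K20me3 is normally clearly reduced but still present.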